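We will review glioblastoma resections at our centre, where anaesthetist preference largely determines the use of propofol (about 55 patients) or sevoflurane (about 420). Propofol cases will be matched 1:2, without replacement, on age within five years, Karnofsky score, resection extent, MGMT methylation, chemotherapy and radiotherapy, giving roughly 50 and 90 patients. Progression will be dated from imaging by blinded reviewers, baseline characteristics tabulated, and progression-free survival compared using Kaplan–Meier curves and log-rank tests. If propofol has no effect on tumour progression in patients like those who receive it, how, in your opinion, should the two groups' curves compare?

My first thought is about what matching does besides balancing the groups: it discards about 70% of the patients. Could that distort the comparison? Nearly all of those lost are surplus sevoflurane cases, while about 50 of the 55 propofol cases stay. The sample therefore still represents patients like those who receive propofol, which is the population in question. Selection would need to depend on outcome differently in the two arms to create a gap, and these matching rules give little reason for that. The cost is precision, and it is modest because the small propofol group was always the limit. If about 80% progress, I get a rough standard error for the log hazard ratio of 0.19 after matching, against 0.16 in the full cohort.

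Next I wonder what else comes with each anaesthetic. Propofol is often favoured for motor mapping, so it could mark tumours in eloquent cortex, or a particular surgeon or period. That would need to be both strongly imbalanced and strongly prognostic to separate the curves much. Here the choice mostly follows anaesthetist preference, and resection extent and performance status are matched, so I expect little residual effect.

I also notice that chemotherapy and radiotherapy come after surgery, so matching on them selects patients who stayed well enough to be treated. However, that applies to both arms, and it would bias the comparison mainly if the anaesthetic changed who reached treatment, which seems unlikely. Blinded dating likewise leaves pseudoprogression and scan timing as errors shared by both groups.

If propofol has no effect, I expect the curves to lie close together, with similar medians, a hazard ratio near one and a non-significant log-rank test about 95% of the time. They may cross or drift apart in the sparse tails. The confidence interval would be roughly 0.7–1.5, so overlapping curves would not exclude a modest effect.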